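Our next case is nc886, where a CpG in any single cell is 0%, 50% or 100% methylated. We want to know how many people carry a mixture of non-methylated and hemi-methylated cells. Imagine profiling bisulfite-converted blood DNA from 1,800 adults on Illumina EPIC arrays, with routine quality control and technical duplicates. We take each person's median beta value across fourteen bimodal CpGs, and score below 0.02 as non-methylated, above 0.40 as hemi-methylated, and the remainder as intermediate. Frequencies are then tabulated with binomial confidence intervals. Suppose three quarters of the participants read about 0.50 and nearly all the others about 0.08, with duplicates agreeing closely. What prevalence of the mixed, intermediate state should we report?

Applying our thresholds, we would report about 25% intermediate, with a confidence interval of roughly 23% to 27%. But an array rarely reads zero for unmethylated DNA. Background fluorescence commonly lifts beta values to several hundredths or about 0.1, so our 0.02 cutoff probably lies below the assay's floor. Duplicates share that bias, and taking a median across fourteen probes does not remove it.

The distribution points the same way. Taken literally, it says that almost nobody is non-methylated, while some 450 people all have about 16% hemi-methylated cells. We would expect true mixtures to vary much more widely.

We should therefore not report 25%, because the cluster at 0.08 is almost certainly the non-methylated class. We would reset the cutoff using unmethylated DNA and known mixtures, and check a subset by deep bisulfite sequencing. Only the few people between the two clusters are candidates for the mixed state, so detectable mixtures are rare, and their exact prevalence must await rescoring.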